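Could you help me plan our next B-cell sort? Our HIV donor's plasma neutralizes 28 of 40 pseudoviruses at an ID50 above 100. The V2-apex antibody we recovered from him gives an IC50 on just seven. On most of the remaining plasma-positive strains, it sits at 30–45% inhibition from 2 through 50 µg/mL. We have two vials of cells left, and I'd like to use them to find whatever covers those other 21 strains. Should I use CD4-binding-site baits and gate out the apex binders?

Keep the vials frozen until you have rescored your titrations, because that gate could discard the cells you want. Steady inhibition across a 25-fold dose range suggests that your antibody recognizes those strains but neutralizes only a fraction of each population. IC50 calls them resistant, creating a gap that may need no second specificity. Higher doses will not close it.

1. Refit with the top free. Use y = T/[1 + (m/c)^h], where T is the plateau, m the midpoint, c the concentration and h the slope.

2. Rescore all 40 viruses at 20% absolute inhibition, using IC20 = m × [20/(T − 20)]^(1/h). Count a strain when T exceeds 20 and replicates show a dose-dependent rise reaching 20% by 50 µg/mL. Extend the dilutions downward if you missed the rise. Keep maximum inhibition and IC50 and IC80 breadth beside the new results.

3. Establish the background. At identical doses across the panel, an irrelevant antibody should never produce an IC20, and weak neutralizers should not turn broad. If scatter crosses the line, move the line above it, without regard to plasma agreement. Experience with this threshold is slim, so these controls matter.

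4. See whether the newly sensitive strains are your missing 21. Correlate IC20 with plasma ID50 by Spearman's method, assigning resistant strains a shared weakest rank.

5. Test plasma on existing apex-mutant pseudoviruses that resist the antibody. Its titers should fall if the specificity is shared.

If the calls overlap, the correlation is strongly negative and the mutants agree, spend the first vial on apex binders, using a native-like trimer, and look for clonal relatives. Your antibody cannot itself supply an ID50 on strains where it stalls below half, so stronger relatives are a plausible source, though recovering them is not guaranteed.

If many plasma-positive strains remain resistant at IC20 and the plasma is indifferent to the apex mutations, baits for other sites are justified.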